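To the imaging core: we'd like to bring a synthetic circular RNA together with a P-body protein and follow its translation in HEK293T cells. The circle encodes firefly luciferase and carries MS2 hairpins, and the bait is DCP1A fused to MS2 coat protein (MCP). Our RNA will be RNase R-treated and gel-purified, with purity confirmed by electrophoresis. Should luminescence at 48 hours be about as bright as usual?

Most people would worry about linear contaminants, but your purification and gel check cover that. Our concern is the use of a protein as a passive handle because its pathway has nothing to act on. An attached protein can repress regardless, probably by gathering other decay or translation-control factors. Your handle is a decapping cofactor, and the absent cap won't keep it neutral, so you could credit location with a loss that tethering alone would explain.

Plan for dim wells. Tethered DCP1A can cut synthetic-circle output by over 90%, though this rests on one luciferase system. CNOT7 is just as strong, and inactivating it doesn't stop repression, so it is no safer as bait. Judge any handle by its measured effect. Before booking, compare yours with Flag-MCP in a plate reader, normalising to a hairpin-free Renilla circle, and see whether a tenth of the signal or less is enough to image.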